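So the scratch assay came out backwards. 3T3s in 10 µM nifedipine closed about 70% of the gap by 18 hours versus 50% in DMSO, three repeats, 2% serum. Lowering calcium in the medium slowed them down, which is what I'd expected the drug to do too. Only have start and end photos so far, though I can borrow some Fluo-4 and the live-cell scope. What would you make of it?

My best bet is that nifedipine is doing something other than reducing calcium entry, possibly raising calcium instead. It can do that in some fibroblasts even at 1 µM, though you'd need to check in 3T3s. That would fit low calcium slowing closure, but lowering external calcium affects every entry route as well as adhesion and growth, so the two results needn't agree. If all three repeats went the same way, I'd take it seriously.

Faster migration is the likeliest explanation, with extra proliferation next, since 2% serum slows division without stopping it. First, though, check your photos for unequal starting widths or confluence. Recalculate closure as distance advanced, because narrower scratches give higher percentages at the same speed.

Then use Fluo-4, loading about 2 µM for 30 minutes. Apply 50 to 60 mM KCl, replacing NaCl, to test for functional channels. In fresh dishes, record two minutes of drug-free baseline and keep imaging through ten minutes of 10 µM nifedipine or DMSO, since preincubating would hide any rise. Finish with ionomycin as a positive control. If nifedipine alone raises calcium, it can't serve as your L-type test, though that wouldn't prove the rise speeds closure.

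Next I'd take an 18 hour phase-contrast movie of unloaded cells. Take frames every 10 minutes, track 20 to 30 edge cells per condition, and count divisions. That separates faster movement, straighter movement and more cells. Nifedipine breaks down under UV and blue light, so make it fresh and put a red filter in the light path. If divisions differ, repeat after mitomycin C, typically 10 µg/ml for two hours, washed out before scratching.

In the same plate, run 0.1, 1 and 10 µM nifedipine and an unrelated blocker such as 10 µM diltiazem, all with matched DMSO. Check diltiazem alone with Fluo-4 too. An effect at 1 µM or below that diltiazem shares would suggest that L-type channels really do restrain closure, perhaps through contractility or adhesion. An effect only with nifedipine, at any dose, points off target.

A KCl response blocked by a drug that leaves resting calcium alone supports functional L-type channels, and I'd then test whether Bay K 8644 slows closure. With no KCl response and no diltiazem effect, I'd stop pursuing L-type channels and treat it as an effect of the compound.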